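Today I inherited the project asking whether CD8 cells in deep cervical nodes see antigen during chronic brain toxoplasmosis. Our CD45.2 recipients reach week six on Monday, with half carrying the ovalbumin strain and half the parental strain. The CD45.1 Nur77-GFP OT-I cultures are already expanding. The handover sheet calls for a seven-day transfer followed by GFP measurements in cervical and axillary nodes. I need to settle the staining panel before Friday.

Reporter brightness in expanded cells can be indistinguishable between these infections after a week, even though antigen makes complete loss of a division dye around four to six times as common. That means my panel needs CellTrace Violet, and division will settle the question.

I'll rest the cultures, note baseline GFP, and label just before injecting. At harvest, CD45.1 will identify donors, and host CD8 cells will show me where the dye-negative gate belongs. Each sample gets a score of 100 × dye-negative donors / total donors. Node by node, I'll take the ovalbumin mean minus the parental mean and require a positive gap across repeats, blocking by experiment. I'll also take brains, where dye-negative donors should gather only with ovalbumin.

I shouldn't expect quiet axillary nodes. They may match the cervical ones even if parasite DNA is largely confined to the brain. To claim recognition in the cervical nodes themselves, I would need to sample sooner or block egress after homing.

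The GFP problem rests on limited evidence, so I'll still check that channel against my parental mice.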